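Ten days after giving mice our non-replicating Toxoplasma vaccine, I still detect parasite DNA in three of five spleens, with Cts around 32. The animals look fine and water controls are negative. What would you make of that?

Most likely you are seeing residual DNA or a few lingering, non-dividing parasites from the inoculum. PCR doesn't measure viability, and with a multicopy target such as B1 or the 529 bp repeat, Ct 32 can represent around one genome or less per reaction. Three positives out of five is unsurprising near the detection limit. Healthy mice are reassuring, especially with an RH-derived vaccine, since freely replicating RH would normally cause severe illness by now.

If you need to demonstrate clearance, I would do the following.

1. Rerun the DNA in triplicate against standards diluted in naive spleen DNA. Include an unvaccinated spleen extraction and check product identity, because water controls miss extraction carryover and nonspecific amplification of mouse DNA.
2. Compare loads at about days 3, 10 and 21. A falling signal supports clearance, while a flat or rising one needs a viability test.
3. Put fresh spleen homogenate on fibroblasts for two to three weeks, with and without the supplement if your strain is an auxotroph. Growth only with supplement indicates surviving vaccine, while growth without it suggests escape or contamination, so return to a verified stock.

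For a formal safety claim, transfer homogenate into interferon gamma knockout mice. Keep half of each spleen fresh next time, since ordinary freezing kills the parasites.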